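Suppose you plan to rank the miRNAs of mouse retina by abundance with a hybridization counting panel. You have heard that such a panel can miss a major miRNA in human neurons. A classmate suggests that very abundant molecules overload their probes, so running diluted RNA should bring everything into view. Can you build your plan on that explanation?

**Will dilution protect you?** You cannot count on it, because the cause is unknown.

**Is retina affected?** The known case is miR-124 in induced human neurons, so check. Run qPCR for the miRNAs retina should contain, since missing a dominant one inflates every other share.

**What if only qPCR finds one?** Take at least two anchors, miRNAs that both platforms detect well. Assuming near-doubling and comparable assay responses, average anchor counts × 2^(anchor Cq − target Cq). Insert this as a labeled estimate, recompute shares, and calibrate with synthetic RNA standards before ranking.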